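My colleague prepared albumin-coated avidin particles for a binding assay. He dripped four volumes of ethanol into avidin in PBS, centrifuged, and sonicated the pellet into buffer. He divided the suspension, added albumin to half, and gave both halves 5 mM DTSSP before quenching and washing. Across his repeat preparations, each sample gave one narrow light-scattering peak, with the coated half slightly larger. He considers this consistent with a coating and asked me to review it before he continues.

His interpretation is reasonable. I would question the crosslinker's contribution if it had been in the solution during ethanol addition, especially at different doses in the two samples. At that stage, more DTSSP can yield bigger cores, which could be mistaken for a shell. Here both halves came from one pool of cores, assembled before any DTSSP was added, and they received equal doses in aqueous buffer. He has no early dose to remove or calibrate.

He should carry on with the routine preparation and checks:

1. Continue forming cores from about 3 mg/mL avidin, adding 4 mL of ethanol to 1 mL at 1 mL/min, with stirring at 600 rpm at room temperature.
2. Bring them down at 15,000 × g for 15 minutes and resuspend by sonication in 1 mL of amine-free buffer.
3. Split the suspension, supplying one half with about 3 mg/mL albumin and keeping the volumes matched.
4. Stir both with 5 mM DTSSP for one hour at 4 °C, then allow 15 minutes with 30 mM Tris, pH 7.4.
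5. Wash by spinning at 20,000 × g for 30 minutes at 4 °C, and sonicate both pellets into the same buffer.
6. Subtract the uncoated diameter from the coated diameter for each preparation, and report the mean difference and its spread.
7. Record protein recovery, look for clumps by electron microscopy, and run the washed particles on a reducing gel, where albumin and avidin subunits should both appear.

The last step matters because a size shift alone cannot identify the added material. If albumin stays with the washed particles and the images show them well dispersed, he can proceed to the binding assay with his existing method.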